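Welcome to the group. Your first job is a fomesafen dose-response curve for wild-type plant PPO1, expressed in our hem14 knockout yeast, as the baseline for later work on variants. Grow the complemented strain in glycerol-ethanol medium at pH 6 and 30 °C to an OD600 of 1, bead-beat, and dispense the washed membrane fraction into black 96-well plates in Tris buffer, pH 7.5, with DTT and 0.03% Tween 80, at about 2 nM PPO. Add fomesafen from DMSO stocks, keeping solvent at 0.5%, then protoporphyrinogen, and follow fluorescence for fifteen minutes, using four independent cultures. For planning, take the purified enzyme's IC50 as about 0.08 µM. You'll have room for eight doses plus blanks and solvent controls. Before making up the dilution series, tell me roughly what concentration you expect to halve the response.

The purified enzyme's value should carry over unless the membrane preparation changes the free inhibitor concentration or makes fluorescence report something besides PPO turnover. Yeast drug pumps and the cell wall cannot protect the enzyme after bead-beating, and the pH 6 medium is washed away. Depletion by binding to PPO is negligible with 2 nM enzyme against an IC50 of 80 nM. Membranes and Tween micelles can sequester greasy inhibitors, but fomesafen is almost entirely anionic at pH 7.5, which argues against a large loss. Solvent is low and constant. Competition with protoporphyrinogen could move the midpoint, although nothing stated suggests a substrate level different from that behind the planning value.

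The fluorescence comes from protoporphyrin IX, however it is formed. Native yeast PPO would produce the same signal, but the hem14 knockout removes it. Protoporphyrinogen also oxidizes spontaneously, which could leave a floor resembling resistant activity. Here DTT suppresses that oxidation, washing removes soluble oxidizing activities, and the planned blanks allow the remaining chemical rate to be subtracted. Any porphyrin carried over from the cells mainly adds a starting offset, which drops out of the slope.

Product could also disappear from view. Mitochondrial membranes retain ferrochelatase, which can convert protoporphyrin to nonfluorescent heme or to zinc protoporphyrin, with its shifted emission. That requires available metal, however, and these membranes are washed and receive none. Residual metal is a small risk that is cheap to remove, but it gives no grounds for predicting a displaced curve.

The blank-corrected initial rate should therefore halve at about 0.08 µM fomesafen, with fairly high confidence that the result will fall within two- to threefold of that. Eight threefold dilutions running from 3 µM down to about 1.4 nM final will bracket it well, with 1 mM EDTA in the assay buffer to guard against product loss through metal insertion.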